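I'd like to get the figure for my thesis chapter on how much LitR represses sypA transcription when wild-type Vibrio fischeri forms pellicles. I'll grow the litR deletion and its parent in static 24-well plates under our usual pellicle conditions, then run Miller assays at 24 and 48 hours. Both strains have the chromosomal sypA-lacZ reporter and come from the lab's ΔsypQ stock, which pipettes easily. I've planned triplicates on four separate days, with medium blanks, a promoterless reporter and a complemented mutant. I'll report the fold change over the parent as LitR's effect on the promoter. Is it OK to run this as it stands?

The measurement itself looks well covered. Blanks and the promoterless reporter handle background, complementation ties a difference to litR, and four separate days give you real replication. LitR could affect growth, but normalising to cell density and sampling twice should keep that manageable.

What stops me is the reason the stock pipettes easily. SypQ is a glycosyltransferase needed to make the SYP polysaccharide, so these strains should not form the cohesive pellicle your figure is about. Would that matter if the deletion sits downstream of transcription? For asking whether LitR can affect the promoter, perhaps not. But cells in a pellicle are packed at the air surface, with different oxygen access and local autoinducer concentrations from dispersed cells, and LitR is itself controlled by quorum sensing. Its activity could therefore depend on the very structure you have removed.

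That could cut either way. Repression that is strong within a pellicle might barely register in your wells, or a difference between dispersed cultures might shrink once a matrix forms. Sharing the deletion does not cancel this, because losing LitR could change the pellicle, and hence the cells' surroundings, only when they can make one. All your controls could behave perfectly without revealing it. I am confident about the mismatch, though I cannot predict the size or direction of the error.

So I would not run it as it stands for that claim. Put the reporter, litR deletion and controls in a background with intact sypQ, and confirm that pellicles form at your sampling times. Then disrupt the harvested material thoroughly and normalise to total protein, since clumps make optical density unreliable. The fold change from those strains is the one for your chapter.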